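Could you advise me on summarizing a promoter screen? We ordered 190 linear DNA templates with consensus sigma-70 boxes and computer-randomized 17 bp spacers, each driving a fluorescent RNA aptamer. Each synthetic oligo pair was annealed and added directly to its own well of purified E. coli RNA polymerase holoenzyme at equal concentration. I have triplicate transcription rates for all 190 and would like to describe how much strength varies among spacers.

Use ordinary sampling statistics on the rates you have. Subtract background, average the triplicates, and report the median and the 5th and 95th percentiles, bootstrapping over templates for confidence intervals. Give the highest rate as the best of 190 sampled.

Promoters this close to optimal can show a false ceiling when they must first be cloned, because cells carrying the strongest may never form colonies. Your templates went straight from synthesis into the reaction, and every one was measured. Nothing depended on cell survival, so you need no control libraries to check it.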